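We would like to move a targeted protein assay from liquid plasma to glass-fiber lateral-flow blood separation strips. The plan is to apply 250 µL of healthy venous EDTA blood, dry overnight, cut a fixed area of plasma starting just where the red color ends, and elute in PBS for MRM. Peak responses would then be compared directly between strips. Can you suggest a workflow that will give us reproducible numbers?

The detail that stands out is starting where the red color ends. That puts your cut in a 5 mm band that yields nearly twice the protein per area of the following 15 mm. The excess includes ordinary plasma proteins, so avoiding visible red does not avoid it. Equal areas are comparable only when their positions match.

Measure from each strip's red-cell edge, skip 5 mm, and remove one 1.5 × 1.7 cm piece ending at about 20 mm. Elute all pieces in the same volume and assay their total protein.

Direct comparison of peaks also falls short, because even these pieces read high or low across all proteins together. Calculate:

corrected response = response × mean total protein across strips ÷ this strip's total protein.

For proteins that perform well in liquid plasma, the average CV falls by more than half, to around the liquid value. Keep the uncorrected figures, since the correction removes true total-protein differences between people. Whether it would make the first band interchangeable with the rest is unproven, so write both the 5 mm gap and the correction into your procedure.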